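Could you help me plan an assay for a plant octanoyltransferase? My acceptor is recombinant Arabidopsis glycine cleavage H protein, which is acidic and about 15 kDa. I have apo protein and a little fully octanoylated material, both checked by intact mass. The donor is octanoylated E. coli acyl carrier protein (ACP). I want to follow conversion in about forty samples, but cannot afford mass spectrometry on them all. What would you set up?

The usual choice is a native gel, on the argument that SDS-PAGE cannot resolve a gain of 126 Da. That argument assumes mobility follows mass, which is unreliable for small acidic proteins because they bind SDS poorly. His-tagged E. coli GcvH, a relative of your acceptor, moves visibly faster once octanoylated, and at 12% acrylamide its two forms are more distinct on SDS gels than on native gels. The cause is unproven and your protein may differ, so let your standards decide.

1. Load apo protein, modified protein and an equal mixture on both a 12% SDS gel and a native gel. Adjust the load and run length, looking for two bands in the mixed lane.
2. Choose the gel with the cleaner separation and note where the modified standard runs. If your protein behaves like GcvH, use SDS-PAGE and read the lower band as product.
3. Run the reaction, sampling closely for thirty minutes and again at two hours. For SDS gels, quench directly in SDS loading buffer, to 1× final, and store at −20 °C. Samples for native gels must stay free of SDS.
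4. Include apo, no-enzyme and donor-only lanes. E. coli ACP appears near 18 kDa on SDS gels, about twice its true mass, and could pass for your acceptor. Assign bands from these controls, since the ladder can mislead.
5. Divide the product intensity by the sum of the two H protein bands in each lane, excluding enzyme and ACP. Calibrate with known mixtures before treating this fraction as quantitative.
6. Quench a few parallel aliquots in 0.1% trifluoroacetic acid for C18 HPLC with an acetonitrile gradient. Integrate at 220 nm and identify the peaks with your standards. Prefer HPLC for kinetic constants, or if neither gel resolves the pair.
7. Confirm one endpoint by intact mass.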